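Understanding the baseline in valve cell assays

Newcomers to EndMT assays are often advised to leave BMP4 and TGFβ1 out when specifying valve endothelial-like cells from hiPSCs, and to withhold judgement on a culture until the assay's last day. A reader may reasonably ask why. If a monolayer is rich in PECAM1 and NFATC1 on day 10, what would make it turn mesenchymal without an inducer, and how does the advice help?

Monolayers specified with VEGF, BMP4 and TGFβ1 can carry both endothelial markers on day 10, with little ACTA2, and then lose them and become mesenchymal by day 16. Their controls end up resembling induced cells. The cause is unsettled. TGFβ and BMP signals promote EndMT in developing valves, so early exposure may start the transition. Alternatively, the maintenance medium may be responsible, or non-endothelial cells may overgrow the culture. The complete VEGF-only procedure should work whichever explanation is right.

Begin on day 0 with 50,000 hiPSCs/cm² on Matrigel, in E6 supplemented with Wnt3a (25 ng/mL), BMP4 (100 ng/mL) and Y27632 (10 µM). Change the medium daily on days 1–4, using E6 with FGF2 (20 ng/mL) and BMP4 (50 ng/mL). On day 4, dissociate for 3–5 minutes in 0.05% trypsin-EDTA and transfer to Matrigel at 100,000/cm², in E6 with VEGF-165 (100 ng/mL) and Y27632 (10 µM). During days 5–10, renew E6 with VEGF (100 ng/mL) every second day. Controls remain in this medium until day 16, while induced wells receive E6 with FGF2 (100 ng/mL) and TGFβ1 (50 ng/mL) from day 10.

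The resulting cells are inducible and largely stable. In iLB C16bm-s16 monolayers, expect almost nine in ten to express PECAM1 on day 10 and around 15% of controls to express ACTA2 on day 16. Stability in other lines, with less VEGF, after passaging or over longer periods remains an open question.

Results also differ between laboratories, and some cultures stay endothelial for several passages before drifting. Stain your own uninduced endpoint wells for PECAM1, NFATC1 and ACTA2, and compare them with day-10 and induced cells. For some extra wells and six days, this reveals drift of any origin. Keep an established recipe whose markers hold. Run one that drifts alongside VEGF alone, changing over when yield and stability are both adequate.

For a new assay, specify these progenitors in E6 with 100 ng/mL VEGF alone, hold the controls in it, and accept the culture on its day-16 staining.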